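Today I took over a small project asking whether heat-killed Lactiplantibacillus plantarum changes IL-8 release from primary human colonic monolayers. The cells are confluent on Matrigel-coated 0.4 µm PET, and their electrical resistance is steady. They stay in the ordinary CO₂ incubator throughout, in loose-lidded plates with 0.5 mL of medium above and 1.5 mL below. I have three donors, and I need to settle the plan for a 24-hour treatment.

Do I have any reason to change the membrane? Primary colonic sheets on this support can break down when their upper surface faces oxygen-free gas and they are fed only from beneath, particularly once live bacteria are added. For that arrangement I would want 8 µm PET with a thin, anchored, dried collagen I film under the Matrigel.

My cells, though, remain covered with medium in an oxygenated incubator. They never meet an anaerobic air-liquid interface, and the standard insert is well suited to submerged culture. Rebuilding it would cost time, and the collagen composite can itself raise basal IL-8, which is the very thing I am measuring.

I'll use the cultures I have. Each donor gets replicate treated and vehicle wells, with identical volumes and feeding times. I'll read resistance before dosing and at 24 hours, collect the basal medium for an IL-8 ELISA, and finish with routine viability and coverage checks. Then I'll compare treatment with vehicle within each donor.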